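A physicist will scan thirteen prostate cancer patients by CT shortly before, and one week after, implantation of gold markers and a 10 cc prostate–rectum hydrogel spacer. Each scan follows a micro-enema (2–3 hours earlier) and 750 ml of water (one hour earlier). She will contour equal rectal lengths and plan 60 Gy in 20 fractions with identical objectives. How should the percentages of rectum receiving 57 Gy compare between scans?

I start with what the number measures: the fraction of contoured rectum inside the 95% isodose, which closely wraps the target. Without a spacer, that is mostly anterior rectal wall overlapping the planning margin. Ten cc of gel should open roughly a centimetre of space at midgland, enough to move most of that wall outside it.

Could contouring hide the change? Plain hydrogel resembles soft tissue on CT, so some could be outlined as rectum. I would expect boundary errors of a few millimetres, which could alter individual values but are unlikely to erase that separation, even with some streaking from the gold markers.

Could I see a fall with an ineffective spacer? A fuller rectum would enlarge the denominator, but matched preparation and contour lengths limit this. Without real separation, I would expect modest changes in both directions across the patients.

I therefore expect the percentage receiving 57 Gy to be substantially lower after implantation in most or all thirteen. As a rough estimate, depending on margins, it should fall from around 5–10% to 0–3%, with the smallest gains where the gel is asymmetric or misses the apex.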